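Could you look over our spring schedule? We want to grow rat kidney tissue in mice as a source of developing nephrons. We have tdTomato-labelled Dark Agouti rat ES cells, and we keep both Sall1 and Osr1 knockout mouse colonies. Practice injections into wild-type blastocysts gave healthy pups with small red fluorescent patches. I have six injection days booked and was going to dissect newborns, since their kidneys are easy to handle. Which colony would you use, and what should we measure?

The most important change is to dissect at E13.5. A mouse embryo needs something like 30–40% rat cells in its tail before they will make its kidneys, and such embryos seem not to live past E14.5. Your newborns would be the weak chimeras, so you could miss every rescue. Healthy practice pups with small patches fit that picture.

1. Use the Osr1 colony. It leaves both nephron progenitors and ureteric bud vacant, and rat cells can rescue it. Sall1 loss vacates only the progenitors, and whether that suffices is unresolved.
2. Book dissections eleven days after transfer into E2.5 females. One more day would leave no margin.
3. Note viability, host genotype and kidney count for everything you recover. Genotype with mouse-specific primers, since non-null chimeras sometimes lack kidneys too.
4. Dissociate each tail and measure the tdTomato-positive percentage by flow cytometry. Don't substitute lung, which does not track the kidney. Check that tail and kidney values rise together in non-null littermates, where no vacancy inflates the rat share.
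5. Graph kidney count against tail percentage by genotype. Your threshold lies between the weakest null chimera with kidneys and the strongest without.
6. Calculate rescue as nulls with kidneys divided by live null chimeras, separately above and below that threshold. If none reaches about 30–40%, improve chimerism before calling it a failure.
7. Run species-specific RT-qPCR on some kidneys, because bright fluorescence hides host cells. Relative to mouse Gapdh, expect much less mouse Six2 and Ret than in non-null chimeras. Mouse Foxd1 will remain because the stroma is mixed.
8. Get your nephrons by culturing other kidneys on filters in DMEM with 10% serum for five to seven days. Stain for WT1, PAX2 and LTL.

Both the threshold and the survival limit rest on sparse evidence, so watch your own plot and viability records. Whether this tissue can function is still unknown.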